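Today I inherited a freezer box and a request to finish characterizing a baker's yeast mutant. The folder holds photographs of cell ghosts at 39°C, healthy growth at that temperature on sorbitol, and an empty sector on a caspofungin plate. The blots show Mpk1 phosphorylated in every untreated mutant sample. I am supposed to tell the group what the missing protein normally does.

My first thought is that it builds the wall. But all I really know is that the wall is under strain, and a fortified wall holding back too much glycerol would give me the same folder.

Is the wall easy to digest, then? I'll put washed log-phase cells in water at A600 0.7, with or without Zymolyase 20T at 150 µg/ml, and compare A600(t)/A600(0) with wild type. A faster fall would suggest a defect. A slower one would suggest fortification, although a remodeled faulty wall could fool me.

So I also need intracellular glycerol from unstressed cultures, corrected for density, with fps1Δ showing me what high looks like.

Even high glycerol wouldn't prove causation. I'll start deleting GPD1 and GPD2 now, both of them, since one can cover for the other. If that relieves lysis, drug sensitivity and Mpk1 activation, and the original mutant is glycerol-rich and slow to digest, I'll propose glycerol homeostasis, noting that turgor is inferred. I'll propose wall construction only if all three tests go the other way.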